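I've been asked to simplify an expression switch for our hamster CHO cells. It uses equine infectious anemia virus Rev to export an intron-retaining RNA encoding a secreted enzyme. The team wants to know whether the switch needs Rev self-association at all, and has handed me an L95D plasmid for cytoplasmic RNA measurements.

That plasmid would probably say yes regardless, because L95D also spoils nuclear localization. I'll append an SV40 nuclear localization signal to its C-terminus and verify nuclear staining in CHO cells, where I can't assume rescue. Recovery is partial, so I'll judge its loss relative to wild type against the loss on a short Rev-dependent control. My alternative is E109K, which localizes properly but is mild enough to miss a requirement. I must use our actual enzyme transcript, intron included, and retest larger cargoes, since dependence tends to rise as RNAs lengthen.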